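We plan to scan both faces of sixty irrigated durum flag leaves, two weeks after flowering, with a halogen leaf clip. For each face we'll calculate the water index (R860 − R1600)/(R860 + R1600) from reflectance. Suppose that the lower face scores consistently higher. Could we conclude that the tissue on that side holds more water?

You would be comparing two things that are built differently, using a number that construction can influence. Whichever has more of the influential trait will then seem to have more of what the number supposedly measures. Geneticists meet this when disease genes look unusually connected in interaction networks. Part of that distinction comes from the biological functions they concentrate in, and it often shrinks against controls with matching functions.

For you, leaf anatomy is the counterpart of gene function, and you would risk reporting an optical difference as a water gradient.

A higher underside score is expected in these leaves and doesn't establish wetter tissue. That face reflects more at 860 nm and less at 1600 nm, and both changes lift your index. Water absorbs only moderately at 1600 nm, so structure or dry matter probably intrudes. The strong water bands near 1400 and 1900 nm actually point to the upper face.

Plot lower-minus-upper reflectance against wavelength, and test each index for a paired face effect. Weigh a subset to obtain (fresh mass − dry mass)/area, treating any consistent face gap as bias in estimating that single value. For water status, report equivalent water thickness fitted with the PROSPECT model, which shows no detectable face bias.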